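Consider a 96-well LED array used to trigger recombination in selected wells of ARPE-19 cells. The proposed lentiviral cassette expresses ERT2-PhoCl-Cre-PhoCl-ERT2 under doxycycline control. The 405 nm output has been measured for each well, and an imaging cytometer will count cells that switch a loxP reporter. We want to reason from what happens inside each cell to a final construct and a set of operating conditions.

Two cleavage sites stand between this Cre and its freedom. Such flanked fusions can turn red in stable, inducible cells without recombining, so begin with the construct.

1. Model release. If each PhoCl separates independently with probability p, the freed fraction is p². For an illustrative p of 0.2, that is 4%, against 20% with one site. This explanation is unproven, and a shortened Cre N-terminus may also contribute to failure. Cover both possibilities with one PhoCl and full-length Cre whose N-terminus is free.

2. Restore retention. A solitary ERT2 permits heavy leak, so add another beyond the same cut: Cre-PhoCl-ERT2-linker-ERT2. Use a glycine-serine linker of around seven residues. Confirm that both repeats survive lentiviral delivery.

3. Limit abundance. More fusion means more recombination in darkness as well as light. Sort by induced green fluorescence into low and high pools, and introduce the reporter afterwards. Titrate doxycycline from roughly 2-10 nM for 24 hours, then remove it.

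4. Time the light. The protein is gone in about a day, so promptly apply three 30-second pulses at 0.5 mW/mm², at four-hour intervals. Image conversion immediately when adjusting exposure, as the red fades in minutes.

5. Let switching accumulate. Early counts understate leak, so wait five to six days. Measure recombined fractions in untreated (U), light-only (L), doxycycline-only (D) and doubly treated (B) wells. L should stay near U.

6. Remove the baseline. Induction contributes D − U in darkness and B − U with light, giving R = (B − U)/(D − U). Select the highest R that supplies enough cells. At high expression, expect only about twofold.

7. Verify function. If no wells switch, test the reporter with constitutive Cre.

These rules have a small evidence base, and flanked Cre might work at other expression levels. Repeat the four-condition measurement for every new reporter or cell type.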